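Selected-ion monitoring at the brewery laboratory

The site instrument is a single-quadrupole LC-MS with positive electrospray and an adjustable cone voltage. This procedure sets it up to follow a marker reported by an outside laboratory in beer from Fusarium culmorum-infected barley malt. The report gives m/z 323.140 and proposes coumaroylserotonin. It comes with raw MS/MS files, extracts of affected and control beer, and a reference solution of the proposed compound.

1. Choose ions from the beer's MS/MS file, because isomers share the 323 signal. In this type of beer, expect cinnamoyl at 131.050 where the reference gives coumaroyl at 147.044. Copying the reference's fragment and retention window could lose the marker, however similar the spectra look overall.

2. Calculate precursor minus acyl ion to locate the oxygen. A result of 192.090 exceeds serotonin by one oxygen, placing it on the amine half.

3. Inject affected-beer extract at increasing cone voltages until in-source fragments appear. Record 323.1, 131.05, 103.05 and 77.04, plus 147.04 to reveal any coumaroyl isomer.

4. Require the fragments to coelute with 323.1, since this instrument cannot select precursors. Separate the peak from 307.1, a slightly later companion that also yields 131.05.

5. Add reference solution to the extract. A new peak carrying 147.04, apart from the one carrying 131.05, excludes the proposed identity.

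6. Confirm elevation over control beer, then report relative areas for a putative oxygenated cinnamoyl-serotonin derivative. Its amine is unverified and few materials have been examined, so recheck the acyl ion whenever the matrix changes.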